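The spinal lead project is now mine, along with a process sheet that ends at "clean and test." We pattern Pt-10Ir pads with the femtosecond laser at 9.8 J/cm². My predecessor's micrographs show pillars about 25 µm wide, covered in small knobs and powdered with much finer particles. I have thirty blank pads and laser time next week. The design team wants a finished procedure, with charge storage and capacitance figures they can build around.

Those small knobs, made at nearly 10 J/cm², are what an ultrasonic bath could knock off. Just a minute in ethanol can take chunks of 5–10 µm and leave convincing pillars with reduced charge storage and capacitance. Seeing the readings level off with longer baths would prove nothing about that first minute. Yet I cannot leave the powder, which sheds during cycling.

I will therefore use CO₂ snow. It should stabilize the pads equally well and spare more performance, though I expect to lose fragments up to 2–4 µm.

First, I will clamp each pad and aim the jet at the laser spot, about 30° to the stage.

Second, I will try both timings. Spraying after each segment leaves ablation alone. Spraying while lasing may do better at my fluence, but it smooths one flank of the pillars and cuts effective fluence by roughly a sixth, so I need an energy reading through the jet.

Third, I will photograph the same knobs before and after spraying at 1,000×, 5,000× and 20,000×, measure what vanishes, and keep the gentlest distance and duration that lift the powder. The simultaneous version needs separate pads for comparison.

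Fourth, at least three pads per condition, uncleaned ones included, get 45 cycles in phosphate-buffered saline, −0.6 to 0.8 V against Ag/AgCl, at 50 mV/s.

Fifth, cleaned pads must change much less during cycling than uncleaned ones. On shallower textures I would track RMS height and developed area ratio from 0° and 15° SEM pairs. Mine are too deep for reliable reconstruction, so I will compare images directly, remembering that gray patches could be salt.

Finally, I will choose among stable pads by one-cycle ∫|I|dt and Randles capacitance, both per geometric area. Impedance at 1 kHz will hardly distinguish them.

Those fragment sizes are thinly supported, so I will quote my own and promise nothing about implanted life.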